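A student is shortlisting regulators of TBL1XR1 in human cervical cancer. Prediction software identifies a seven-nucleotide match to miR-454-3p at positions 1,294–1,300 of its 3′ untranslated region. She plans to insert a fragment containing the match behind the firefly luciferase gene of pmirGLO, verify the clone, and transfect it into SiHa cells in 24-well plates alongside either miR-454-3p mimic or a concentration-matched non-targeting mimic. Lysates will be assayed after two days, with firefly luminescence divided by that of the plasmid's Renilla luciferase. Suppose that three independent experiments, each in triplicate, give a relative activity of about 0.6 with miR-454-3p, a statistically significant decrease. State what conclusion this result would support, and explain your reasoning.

I'll start with what the ratio measures. Firefly carries the TBL1XR1 fragment, while Renilla comes from the same plasmid, so differences in transfection and cell number largely cancel. The matched non-targeting mimic accounts for the general effects of introducing a small RNA. A value of 0.6 thus means about 40% less relative reporter output with miR-454-3p.

Could that happen without the predicted site? The mimic might act elsewhere in the fragment, on the vector's own sequences, or indirectly on either promoter. A vector effect would have to lower firefly by 40% or raise Renilla by about two-thirds. That's possible, but I see no particular reason to expect it, whereas a seven-nucleotide match can readily give repression of this size. Action through the insert is the likelier explanation.

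I also wonder how far this carries over to the native gene. A mimic usually exceeds natural miRNA levels, and an isolated fragment may be more accessible than the full untranslated region. That limits claims about tumours, but matters little for making a shortlist.

I'd conclude that miR-454-3p represses a reporter bearing this TBL1XR1 3′ untranslated region fragment in SiHa cells, consistent with the predicted targeting, and that it belongs on her shortlist. To establish direct action at positions 1,294–1,300, she would next show that mutating the match removes the repression. Measuring endogenous TBL1XR1 after adding the mimic or an inhibitor would then test regulation of the gene itself.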